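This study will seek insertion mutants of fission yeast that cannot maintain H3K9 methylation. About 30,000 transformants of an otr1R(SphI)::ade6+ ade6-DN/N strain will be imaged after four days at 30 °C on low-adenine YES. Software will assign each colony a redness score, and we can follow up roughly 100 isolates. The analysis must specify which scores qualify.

The selection window will be centered on the score of clr4∆ ade6-DN/N. With this deletion allele, complete loss of methylation leaves colonies pink, visibly darker than with ade6-m210. Selecting the lowest redness scores could therefore exclude our intended class.

Because laboratories report differing results, we will first confirm the allele and image that control, the parent and a native ade6+ strain on one plate under screening conditions. Should the control not be clearly pinker than the ade6+ strain, the window will cover all pale colonies.

Colonies whiter than the window will be archived separately as possible silencing factors of other kinds. They will not be scored as more severe, since nearly white mutants can retain subtelomeric heterochromatin.

Selected isolates will be restreaked beside the controls and tested by reporter RT-qPCR. RNAi mutants are pink too, so classification will use tlh transcripts and H3K9me2 ChIP relative to act1, with clr4∆ and dcr1∆ for comparison. We will assign complete loss only to desilenced isolates with background ChIP signal at both dg and tlh.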